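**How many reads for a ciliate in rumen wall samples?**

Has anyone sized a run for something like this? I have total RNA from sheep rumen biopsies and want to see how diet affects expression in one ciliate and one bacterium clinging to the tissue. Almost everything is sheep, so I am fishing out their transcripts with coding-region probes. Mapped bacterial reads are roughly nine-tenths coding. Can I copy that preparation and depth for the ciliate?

Your reads will come from baited fragments plus carryover, and for eukaryotes that carryover can be rich in multimapping rRNA, however clean the bacteria look. From total RNA, assume only 20-30% of ciliate-mapped reads will be usable counts, with rarer targets doing worse. Poly(A)-select an aliquot before ciliate capture to reach approximately 50%, and keep unselected RNA for the bacterium. People report mixed outcomes, so verify this on your most ciliate-poor biopsy, mapping everything jointly and keeping multimappers to expose rRNA. Then order desired counts / (ciliate-mapped fraction × coding fraction), with extra for duplicates.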